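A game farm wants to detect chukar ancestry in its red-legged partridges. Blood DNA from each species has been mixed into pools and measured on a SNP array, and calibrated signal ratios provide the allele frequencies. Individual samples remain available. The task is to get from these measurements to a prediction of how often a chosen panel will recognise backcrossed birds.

First measure D = Fst(pooled) − Fst(individual), using identical birds, markers and comparison population.

To see why, write an estimated frequency difference as d + e. With zero-mean error, its expected square is d² + Var(e), so divergence grows, even in holdout pools. Rare alleles reading as absent probably add more.

Compensation must therefore point inward. Move 0 and 1 inward by 0.025, then replace each frequency f with the first Beta(kf, k(1 − f)) draw nearer the other species. Begin at k = 200, lowering it until panel Fst loses at least D, then simulate. This remains a heuristic, untested on real hybrids.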